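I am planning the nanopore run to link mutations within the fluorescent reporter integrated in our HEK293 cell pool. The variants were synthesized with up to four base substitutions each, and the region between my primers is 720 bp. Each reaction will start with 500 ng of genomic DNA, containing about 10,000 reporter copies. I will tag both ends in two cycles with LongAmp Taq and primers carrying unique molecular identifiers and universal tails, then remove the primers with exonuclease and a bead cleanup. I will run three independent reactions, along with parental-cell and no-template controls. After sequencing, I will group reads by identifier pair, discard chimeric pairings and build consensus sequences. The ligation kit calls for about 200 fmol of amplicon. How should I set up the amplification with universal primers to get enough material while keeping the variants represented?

Your 200 fmol is roughly 100 to 110 ng once the tails are included, or about 120 billion molecules. From 10,000 templates, that takes about 24 perfect doublings. Only a fraction will acquire both tags, so expect nearer 30 real cycles. That number need not worry you, because representation is mostly decided by how many molecules get tagged and enter the PCR. Counting identifier pairs corrects much of the later bias, consensus removes most late errors, and you already filter chimeras.

The 500 ng of genomic DNA is easier to overlook. Exonuclease treatment aimed at primers may leave a good deal of it, and beads retain long DNA well. What survives could rival your entire target yield on a fluorometer, so you might stop cycling with far less amplicon than you think, then spend adapters on genomic fragments. Diluting the tagged material would reduce that background but throw away unique molecules. Diluting after some amplification costs you almost nothing.

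LongAmp also does the copying that establishes each identifier family. An error made in those two cycles can be inherited by every read in the family, so consensus will preserve it. Over 720 bases, I would expect this in perhaps several percent of molecules, though the exact rate is uncertain. It would look just like one of your synthesized substitutions, and your blank controls cannot reveal it because they contain no reporter. A high-fidelity enzyme used only afterward cannot repair it.

So use a high-fidelity proofreading polymerase for the tagging as well as the amplification, and amplify in two stages, keeping the three reactions separate. Put all of each cleaned tagging reaction into about 15 cycles with universal primers and a generous extension time. Clean that product and carry a tenth forward, which should still contain hundreds of copies of each founder while leaving most genomic DNA behind. Expect another 15 or so cycles, stopping before the plateau, and judge yield from the correctly sized band on a gel or fragment analyzer. I am confident this will supply enough material without adding a meaningful bottleneck.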